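Where does a wrong assumption go? A thin polymer film flattens faster when it can slide over its support. If the analysis rules out sliding, it matches the data by making the polymer several times too runny.

A protein's radicals can be counted from the light they absorb. A bound partner can reduce that absorption, possibly by shielding, so a fit with fixed reference spectra reports too few. Each time, the error moves into the quantity being sought.

**Exercise.**

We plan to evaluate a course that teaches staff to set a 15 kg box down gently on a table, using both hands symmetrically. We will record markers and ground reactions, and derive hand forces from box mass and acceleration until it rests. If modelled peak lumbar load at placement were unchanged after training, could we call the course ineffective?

**Solution.** The hand force is fixed by rule, as sliding and spectra were, and lumbar load takes up the error. The rule ignores the table's growing share of the weight, which is just what training may change. A real benefit could be missed.

In the first and last quarters of handling, this shortcut can overstate peaks by as much as about 25% and displace them towards pickup or placement. Results vary among labs, so check both sessions. The largest vertical pelvis residual, the artificial force balancing the model, should stay under 5% of peak net external force. Don't rely on its average. Judge the course on placement peaks recalculated from instrumented handles.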